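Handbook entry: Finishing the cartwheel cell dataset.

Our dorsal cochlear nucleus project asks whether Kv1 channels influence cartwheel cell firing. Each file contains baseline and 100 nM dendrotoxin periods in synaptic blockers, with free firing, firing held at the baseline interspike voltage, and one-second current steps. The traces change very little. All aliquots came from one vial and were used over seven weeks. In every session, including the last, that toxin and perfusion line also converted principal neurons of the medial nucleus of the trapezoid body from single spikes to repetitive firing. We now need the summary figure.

Use the standard paired analysis on all recordings that meet our usual quality criteria. An unchanged trace can reflect weakened dendrotoxin when frozen stock is more than about four weeks old and its activity is unknown. That age is only a precaution from one laboratory's experience. The trapezoid body neurons gave their characteristic response to Kv1 block throughout this project, so the toxin was working and there is no reason to replace it or drop the later sessions.

1. Calculate spontaneous rate from the periods without injected current. Holding current would alter the rate you are trying to measure.
2. Take spikes for waveform analysis from the periods held at baseline interspike voltage. Depolarization inactivates sodium channels and could otherwise conceal a lower threshold.
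3. Align at least 50 simple spikes per condition on their peaks, average them, and read threshold where dV/dt reaches 10 V/s. Averaging and a fixed criterion matter because a real shift may be just 1.5 to 4 mV.
4. Find the maximum sustained rate from the final 200 ms of the increasing steps. It needs its own panel because it can decrease even when spontaneous rate increases.
5. Draw each cell as a pair of connected points. Spike width and free-running interspike voltage can move in opposite directions in different cells, leaving a misleadingly steady mean.
6. Give each mean paired difference with its 95 percent confidence interval. A nonsignificant test alone does not tell readers how large an effect remains possible.
7. Compare the intervals with the smallest changes that would matter biologically. If they exclude those changes, state that dendrotoxin-sensitive channels contribute little to somatic firing in these cells. Otherwise, state that the estimate is too imprecise to decide.

Include the stock ages and a trapezoid body trace with the figure so that readers can see why the result is interpretable.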